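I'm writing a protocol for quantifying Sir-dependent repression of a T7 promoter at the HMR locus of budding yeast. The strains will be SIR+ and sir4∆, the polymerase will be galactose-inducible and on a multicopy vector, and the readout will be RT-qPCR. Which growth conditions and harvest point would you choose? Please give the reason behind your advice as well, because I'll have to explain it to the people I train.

Grow the pair selectively in 2% raffinose to roughly OD600 0.7, sample, and add galactose to 2%. Hold the density steady and harvest after two hours, verifying strong sir4∆ expression. Using random-primed cDNA, normalize to ACT1 and divide sir4∆ by SIR+. Include polymerase-free controls and an immunoblot for equal induction.

The practical reason is firm. Repression is about 200-fold at that point, but only about 2.5-fold in cells grown continuously in galactose. The early block requires Sir proteins, and deleting SIR4 relieves it.

The mechanism behind the difference is unknown. Plentiful polymerase might catch the promoter during brief openings, letting escape build up. Culture history might also matter, especially reaching stationary phase with polymerase present. Neither idea is proven. Silenced cells do slowly gain transcripts after induction, but the leak remains small over eight hours, so don't teach that exposure time accounts for everything.

Allow continuous growth only when it matches the two-hour ratio in the same strains at the same density. Make timed induction your standard, with the time attached to every result.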